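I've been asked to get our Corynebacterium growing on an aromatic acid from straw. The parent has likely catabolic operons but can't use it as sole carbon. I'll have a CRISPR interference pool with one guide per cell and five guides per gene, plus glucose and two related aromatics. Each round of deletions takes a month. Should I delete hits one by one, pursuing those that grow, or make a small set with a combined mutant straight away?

What will a high score mean when the average cell goes nowhere? Only that something grew more than nothing. Fold enrichment can be immense for a dismal grower, and a pool of single perturbations has no way to display a joint effect.

So my best guide could point to a deletion that hardly grows. Worse, going one by one, I'd drop any runner-up whose deletion failed, although it might be holding back the other half of the pathway. That mechanism is a guess, resting on one pair from transposon work. With knockdowns in another organism, I can only suspect it.

I'll take the second route, because the winner may need a partner that gives no growth alone. I'll list all reproducibly enriched regulators, however far behind, and favour one that rises strongly on a related aromatic but not on glucose, beside catabolic genes whose guides fall in the same condition. Month one gets both in-frame singles and the double. Replicated curves against the parent on all three aromatics should settle it by lag, rate and final density. If a single ties, I keep the single.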